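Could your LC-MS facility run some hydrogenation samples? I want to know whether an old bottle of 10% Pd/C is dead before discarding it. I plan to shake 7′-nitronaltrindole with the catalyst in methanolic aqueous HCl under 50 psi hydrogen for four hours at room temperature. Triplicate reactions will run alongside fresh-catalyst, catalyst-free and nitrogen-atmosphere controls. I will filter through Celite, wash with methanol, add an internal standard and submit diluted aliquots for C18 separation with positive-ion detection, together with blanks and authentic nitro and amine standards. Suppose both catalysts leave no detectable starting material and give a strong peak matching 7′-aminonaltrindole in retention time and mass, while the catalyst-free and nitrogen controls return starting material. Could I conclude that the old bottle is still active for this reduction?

The detector will respond to ions of a given mass at a given retention time, roughly m/z 460 for the protonated nitro compound and 430 for the amine. I want to know whether that second signal could appear even if the old catalyst were dead.

Nitroaromatics can be reduced in an ion source, or lose NO to give the same nominal mass change. Those ions would appear at the nitro compound's retention time, though, and the authentic standards would expose them. Amine already in the substrate would show in the controls, and injector carryover would show in the blanks.

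Could something else perform the reduction? Palladium residue in a shaker vessel, or exposed metal in hydrochloric acid, might do so, but it should also act in the catalyst-free runs. Hydrogen transfer from methanol would show under nitrogen. Both controls return starting material in your scenario, so neither explanation holds up.

Carbon can adsorb a large aromatic molecule, so disappearance of starting material alone would be weak evidence. However, adsorption cannot create a strong amine peak, and the nitrogen control shows that the nitro compound can be recovered from catalyst and Celite. Both compounds carry a basic tertiary amine and should ionize well, making it unlikely that much starting material is invisible. Cyclopropane opening or indole reduction would add mass, so those products would not pass for the standard. A dead bottle should give recovered nitro compound and little or no amine, which is clearly different from your proposed result.

Four hours at 50 psi could let a partly weakened catalyst finish an easy reduction, so matching endpoints would not establish equal rates. You are asking only whether it still works for this reaction, which an endpoint can answer.

I would go ahead as planned. With those results, I would be very confident that the old bottle remains active for this reduction under these conditions, with little risk of a false positive.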